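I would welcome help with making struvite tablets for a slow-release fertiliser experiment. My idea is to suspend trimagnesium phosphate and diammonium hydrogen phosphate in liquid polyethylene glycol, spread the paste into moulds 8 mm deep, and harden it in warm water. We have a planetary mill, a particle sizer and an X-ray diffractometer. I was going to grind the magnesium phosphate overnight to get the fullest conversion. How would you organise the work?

Begin with a short grind. With glycerol as the carrier, reducing this powder from 13 to 3.5 µm removes roughly 90% of the three-day struvite, raises dittmarite about threefold and does nothing to shrink the unreacted fraction. If your glycol behaves similarly, overnight milling will work against you, so compare the two before committing.

1. Prepare the coarse grade. Sieve the magnesium phosphate to 355 µm or less and dry-mill 125 g for 1 h with four 25 mm zirconia balls. Look for a median near 13 µm.

2. Prepare the fine grade. Mill another 125 g for 16 h in 125 mL of ethanol with 100 zirconia balls of 7–10 mm, then dry it. Look for about 3.5 µm.

3. Mix 6 g of each grade with 1.5 g of diammonium hydrogen phosphate of median size 67 µm. The glycerol recipe uses 2.95 g of powder per millilitre, so try about 2.5 mL of your carrier. Make any adjustment to both pastes equally.

4. Fill your actual 8 mm moulds, several per paste, and immerse them at 37 °C for three days. Dittmarite binds one water where struvite binds six. If limited water is what produces it, which is the likeliest reading, a thin smear could give a misleading picture of a tablet.

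5. Gently crush whole tablets, without heating them, and collect diffraction patterns. Quantify struvite, dittmarite and remaining trimagnesium phosphate individually. For orientation, even coarse glycerol paste retains some dittmarite and around two fifths starting powder.

6. Rank the pastes by struvite content, since equal amounts of residue can accompany very different products.

Adopt the long grind only if it gives clearly more struvite in your tablets, or if you need it to keep them intact in the bath. Otherwise, make the fertiliser with the one-hour powder, which is also cheaper to produce.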